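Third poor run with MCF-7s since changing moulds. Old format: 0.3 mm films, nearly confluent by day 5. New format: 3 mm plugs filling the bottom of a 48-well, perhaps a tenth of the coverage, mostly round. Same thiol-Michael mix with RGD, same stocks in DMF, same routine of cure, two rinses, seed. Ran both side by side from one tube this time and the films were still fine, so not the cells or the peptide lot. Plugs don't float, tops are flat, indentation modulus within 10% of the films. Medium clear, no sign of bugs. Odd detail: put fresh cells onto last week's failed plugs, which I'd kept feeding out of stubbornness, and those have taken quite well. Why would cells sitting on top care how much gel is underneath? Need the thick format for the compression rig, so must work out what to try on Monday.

Most likely the plugs are leaching DMF, possibly with unbound polymer, other unreacted components or free RGD. Ten times the thickness holds ten times as much and takes roughly a hundred times longer to clear. Your week of feeding washed the old plugs, which would explain their recovery.

On Monday, unmould the plugs so that all faces are exposed, and rock them in at least 20 volumes of sterile PBS, changed twice daily. Seed batches after one, three and seven days, each finishing with an overnight soak in medium, beside fresh twice-rinsed plugs and a film. Expect to need several days, and adopt the time at which coverage and spreading stop improving. If they must stay in the wells, allow at least a week.

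To confirm, put medium left overnight on a fresh plug onto cells on plastic, with medium incubated without gel as the reference. If washing takes too long, use more concentrated or aqueous stocks, though unbound polymer may still need washing out. Recheck dimensions and modulus before compression, since soaking can change both.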